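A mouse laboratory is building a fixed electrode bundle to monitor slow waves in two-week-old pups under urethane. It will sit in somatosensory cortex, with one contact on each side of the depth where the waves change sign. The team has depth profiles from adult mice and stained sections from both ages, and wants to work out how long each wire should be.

Current entering dendrites makes the surrounding tissue negative, while its return elsewhere makes tissue positive. The reversal therefore follows the dominant sink. In adult rat hindlimb cortex, middle-layer sinks place it near 400 µm, with peak negativity in layer V. At days 14–16, layers are similarly thick but those sinks are immature, so layer VI dominates and reversal occurs gradually around 750–900 µm. It follows that scaling adult depths cannot predict a pup's reversal. Rat figures may not transfer to mice, so probe several age-matched pups, locate the 0.5–3 Hz power trough, confirm opposite signs across it, and straddle its median depth.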